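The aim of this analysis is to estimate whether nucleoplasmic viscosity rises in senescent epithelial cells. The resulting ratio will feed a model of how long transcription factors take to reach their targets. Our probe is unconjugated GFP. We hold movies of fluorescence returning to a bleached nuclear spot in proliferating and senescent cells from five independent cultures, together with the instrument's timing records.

The viscosity ratio inherits any error in D. A slow pool of a few percent could reduce a single fitted D and suggest thickening where fast diffusion is unaltered. Because published findings on this pool conflict, we will test for it here. Each condition first receives a one-component fit simulating the recorded bleach and delay. A second pool enters only if it abolishes a residual pattern reproduced across cultures. Apparent viscosity will then be taken as inversely proportional to fast D, with slow fractions compared separately and excluded from that conversion.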